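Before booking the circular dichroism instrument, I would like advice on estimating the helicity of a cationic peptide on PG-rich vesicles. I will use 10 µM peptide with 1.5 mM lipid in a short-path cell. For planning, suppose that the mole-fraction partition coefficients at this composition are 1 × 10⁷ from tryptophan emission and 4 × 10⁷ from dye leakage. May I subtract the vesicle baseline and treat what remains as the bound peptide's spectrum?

You may. Unbound peptide complicates such a spectrum when the lipid concentration fails to greatly exceed W/K, the water concentration of 55.3 M divided by the partition coefficient. You then need a correction, and its size depends on which coefficient you believe. Leakage and tryptophan values can be far apart, by up to about eightfold for L18W-PGLa on POPE:POPG, so that situation warrants assaying free peptide in a vesicle-free filtrate.

Your weaker affinity gives W/K of about 5.5 µM, and your 1.5 mM lipid is about 270 times that. The free fraction, (W/K)/(L + W/K) at lipid concentration L, comes to roughly 0.4%. The stronger affinity makes it roughly 0.1%. Either contribution is smaller than the usual error in peptide concentration, and either leaves about one bound peptide per 150 lipids.

Record a matching vesicle blank in the same cell and subtract it. Convert to mean residue ellipticity using the full 10 µM, and estimate the bound peptide's helicity from that spectrum.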